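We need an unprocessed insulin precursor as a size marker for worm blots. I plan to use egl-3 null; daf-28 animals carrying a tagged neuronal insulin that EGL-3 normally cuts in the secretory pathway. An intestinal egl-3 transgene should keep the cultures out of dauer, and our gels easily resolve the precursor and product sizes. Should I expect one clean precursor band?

Small peptides often run too close together, but your gels already separate these.

The weak point is relying on different tissues to keep an enzyme and its substrate apart when both can be exported. Molecules made separately may still mix after release. The very transgene that keeps your cultures growing might do so by cleaving neuronal insulins. You could get a product band and label it as precursor.

So don't count on one band. Intestinal EGL-3 can suppress dauer formation as effectively as neuronal EGL-3, although its key substrates are detected only in neurons. Cleavage outside cells is an inference from sparse evidence, and other labs find no gut rescue of other traits, so test your animals.

Blot intestinal and neuronal rescue lines beside non-transgenic null siblings and an uncleavable version of the insulin. Run reducing and non-reducing gels, since a terminal tag on a reducing gel can miss a failed distal cut. Take your marker from the null or uncleavable sample. Should the gut line show cleavage, use tissue-specific removal before concluding that the gut normally does this job.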